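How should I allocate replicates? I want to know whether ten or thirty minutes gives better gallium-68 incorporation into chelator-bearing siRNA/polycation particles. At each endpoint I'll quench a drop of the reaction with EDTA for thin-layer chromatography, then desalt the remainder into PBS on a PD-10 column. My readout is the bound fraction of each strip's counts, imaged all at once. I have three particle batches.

Best answer. Decay won't bias this, because bound and free gallium on a strip decay at the same rate.

You are, though, putting a charge-assembled material through a cleanup that can change it. Desalting into PBS can generate micron-sized aggregates, probably through resin contact and weak repulsion, which is why injection batches get filtered. To distort a result, that change must precede the sampling. Your drop is taken before the column, so even a badly aggregated pool couldn't alter your answer.

Use an ordinary paired design. Split each batch between the two times, keeping temperature, pH and added activity matched. Spot duplicate strips, average them, and report the three within-batch differences as your replicates.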